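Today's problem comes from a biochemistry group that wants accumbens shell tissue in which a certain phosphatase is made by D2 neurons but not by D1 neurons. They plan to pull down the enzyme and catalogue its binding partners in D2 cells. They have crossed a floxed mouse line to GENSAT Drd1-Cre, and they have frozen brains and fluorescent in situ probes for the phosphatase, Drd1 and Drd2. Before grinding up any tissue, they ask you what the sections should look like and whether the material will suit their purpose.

You probably want to say that half the neurons will stay positive. Be ready for only about a quarter, much of it background. This driver can remove a floxed gene's mRNA from most shell D2 neurons too. Yes, only around 5% of adult cells express both receptors, but recombination is permanent, so any Cre a cell ever made counts.

Start, then, with the right animals. Process Cre-negative, conditional and, if you can get it, germline-null tissue together, labeling both receptors. This matters most, because you can only tell what D2 cells have lost by looking at D2 cells in a mouse without Cre.

Next, look up where the probe really begins and ends. If the deletion is short, the probe may reach retained exons and bind a truncated message. RT-PCR across the deletion will tell you whether one survives.

Third, set intensity and dot-count thresholds on the control and null sections, and score blind. If you accept a single dot, about a fifth of null cells can pass as positive.

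Fourth, take the positive fractions for each cell type and calculate retention as (conditional − null) / (control − null). Selective deletion gives nearly zero for D1 and nearly one for D2. Without a null, you can still see D2 loss, but you can't be sure how much of the remainder is real.

Finally, match your claims to the answer. If both types lose signal, our biochemists have a poor source of D2 enzyme, and no phenotype can be assigned to D1 cells alone. Even a normal D2 knockout would leave open a need for combined loss. Deletion confined to adult D1 cells, validated the same way, could test that.

The evidence here is narrow and rests on mRNA. Early recombination is a hypothesis, and indirect downregulation is possible, so measure each allele and driver yourselves.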